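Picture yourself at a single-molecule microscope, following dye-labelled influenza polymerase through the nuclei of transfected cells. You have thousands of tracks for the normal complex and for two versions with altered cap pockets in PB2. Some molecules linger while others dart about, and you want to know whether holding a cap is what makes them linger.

Those tracks mostly report contacts with slow partners, and losing any such contact can lengthen the steps. PB2 F363A builds a complete trimer, yet largely lets go of RNA polymerase II and moves around fourfold faster in bulk. You cannot credit that to caps. So purify each variant and compare endogenous polymerase II per complex with wild type. F404A keeps this partner and moves normally, but labs dispute whether its cap-dependent activity is impaired. Test cap binding and cap-dependent transcription yourself before you let unchanged tracks argue against a role for caps.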